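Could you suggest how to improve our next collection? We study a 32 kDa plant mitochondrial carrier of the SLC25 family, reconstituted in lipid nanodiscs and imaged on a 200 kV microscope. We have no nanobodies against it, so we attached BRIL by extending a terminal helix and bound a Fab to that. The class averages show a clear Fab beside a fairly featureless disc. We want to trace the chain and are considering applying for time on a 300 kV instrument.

Change the attachment before changing microscopes. A helical extension can bend just as a loop fusion can, and neither a nanodisc nor a higher voltage stops that motion from blurring the carrier.

Your fold offers a potentially stiffer handle, because a published nanobody recognizes the loop joining helices 4 and 5 of uncoupling protein 1.

1. Make sure your corresponding loop has a similar length, varies among orthologs and is dispensable for transport. If it fails these tests, keep refining the BRIL design.

2. Transplant the entire epitope segment, joining where the superposed backbones coincide. Preserve the register, use no linkers, and bring along the surrounding support and contact residues.

3. Adapt the nanobody to the anti-nanobody Fab NabFab by copying the Fab-contacting framework positions from TC-Nb4.

4. Add the nanobody, NabFab and the anti-Fab elbow nanobody to your discs, and verify coelution.

This is untested for your carrier in nanodiscs. Check expression and activity against wild type, then look for detail in the membrane helices in a short session. Treat the transplanted loop as artificial.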